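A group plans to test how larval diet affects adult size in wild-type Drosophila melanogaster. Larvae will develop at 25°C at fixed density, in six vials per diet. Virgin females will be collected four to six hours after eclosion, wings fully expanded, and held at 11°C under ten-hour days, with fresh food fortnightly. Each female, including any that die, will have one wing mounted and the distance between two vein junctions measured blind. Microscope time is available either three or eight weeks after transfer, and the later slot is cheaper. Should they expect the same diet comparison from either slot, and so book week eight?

The distance you are measuring is set by the time the wing has expanded and hardened. After that, the blade is essentially dead cuticle, with no further growth or moulting, so what matters is whether anything during the wait can distort it or change which females get measured.

Collection comes first. Young flies are soft, and anaesthetizing or brushing them can crease a wing, but yours will already have expanded theirs, and that handling is identical whichever slot you book. The cold and short days will also push the females into reproductive dormancy, changing their ovaries, fat stores and weight, possibly differently by larval diet. That would matter if you were weighing them, but it cannot move vein junctions. Temperature affects wing size during development, which all your flies will have completed at 25°C.

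The food does more than feed them, since it is also a sticky, damp surface, and the later slot means a couple of extra transfers onto it. Some wings may get soiled or frayed. However, flies at 11°C are fairly inactive, and wear mostly affects the margin, generally leaving the junctions readable. Holding virgins also means there are no larvae to churn the food and no offspring to confuse with the original females.

Longer storage could kill more flies from one diet, or more of the small ones, which would bias a comparison of survivors. You are measuring the dead too, so that filter is removed. A female could lie in the vial for up to a fortnight before the next change, but wing cuticle far outlasts soft tissue, particularly in the cold, and you need only one of her two wings. Finally, mounting can flatten a wing slightly, but it does so at either date, and blind measurement keeps expectations about diet out of the landmark placement.

None of these steps gives the extra five weeks a credible way to shift the diet comparison. Expect the same result from either slot, within measurement error, and book week eight as planned.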